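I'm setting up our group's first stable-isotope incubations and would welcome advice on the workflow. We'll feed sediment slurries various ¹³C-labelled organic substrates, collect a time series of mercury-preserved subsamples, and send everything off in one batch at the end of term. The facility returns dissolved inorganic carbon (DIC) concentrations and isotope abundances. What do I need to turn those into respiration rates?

You also need to measure substrate disappearance. Fitting DIC alone assumes that the poison stopped everything, yet cells sometimes keep converting unused label to CO₂ despite plenty of mercuric chloride. The cause is unsettled, and no dose is known to suffice everywhere.

Begin by adding label to poisoned water from a live slurry. Analyse some vials immediately and others after your longest intended wait. If enrichment grows, ship sooner or improve preservation.

During the real incubations, pair every vial, including the starting one, with an unpoisoned aliquot frozen on the spot. Determine its labelled and unlabelled substrate by GC-MS, then compare two quantities:

- The label recovered is DIC × (sample ¹³C atom fraction − natural atom fraction).
- The label available is labelled carbons per molecule × (starting − remaining labelled substrate).

Wherever recovered exceeds available by more than their combined uncertainty, omit the vial and report it. Expect recovery to fall short ordinarily, because biomass and fermentation products take a share. That gap can mask small failures.

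Finally, regress the surviving values against time, accounting for withdrawn liquid, headspace CO₂ and slurry dilution, and divide by the labelled proportion of the substrate pool.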